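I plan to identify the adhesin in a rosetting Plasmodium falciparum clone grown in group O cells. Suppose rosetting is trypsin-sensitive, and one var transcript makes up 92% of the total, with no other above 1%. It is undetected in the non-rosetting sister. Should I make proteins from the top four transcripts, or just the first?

**Best answer:** Narrowing a list before testing it can exclude real but atypical members. Demanding enrichment in algal lipid droplet preparations, for example, can reject a genuine coat protein.

The equivalent trap in rosetting needs a second abundant candidate. A transcript exclusive to the rosetting line can then be a brightly staining passenger, apparently displayed with the true adhesin, which gets dropped for appearing weakly in the control. That is why abundant rivals are tested together.

Your runner-up is at most 1%, so you have no such rival. Single-variant expression is the norm, and one dominant enriched transcript usually needs only functional confirmation. Make its NTS-DBLα alone, measure binding to uninfected erythrocytes at 100 µg/ml, and test its antibody for staining and rosette disruption with the usual controls.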